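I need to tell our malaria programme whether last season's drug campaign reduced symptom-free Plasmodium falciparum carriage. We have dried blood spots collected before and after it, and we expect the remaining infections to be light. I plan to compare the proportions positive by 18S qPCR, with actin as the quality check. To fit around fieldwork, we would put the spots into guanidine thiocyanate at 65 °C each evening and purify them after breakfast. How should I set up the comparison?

Change the schedule first. Overnight heating in that buffer can hide light infections while improving actin, which could exaggerate the campaign's success. Keep spots dry until you can lyse for one hour and purify straight away. Mix both surveys within batches, each with a blank and a low-density parasite spot. Redo any batch whose controls fail, however healthy actin appears, and only then compare the proportions positive. The loss is documented only with cultured parasites, so compare both timings on a few weak field positives, using 18S Ct.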